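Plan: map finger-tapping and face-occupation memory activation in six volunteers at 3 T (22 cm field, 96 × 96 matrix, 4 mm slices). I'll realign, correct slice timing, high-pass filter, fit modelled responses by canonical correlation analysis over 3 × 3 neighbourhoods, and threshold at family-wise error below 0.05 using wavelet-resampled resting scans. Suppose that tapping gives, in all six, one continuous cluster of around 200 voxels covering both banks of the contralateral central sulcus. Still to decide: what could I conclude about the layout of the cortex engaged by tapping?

Local canonical correlation analysis finds the weighted combination of nine voxels that best matches the modelled response, then assigns the result to the centre voxel. Unless the weights are constrained, an inactive centre can score highly because one neighbour is active. Pixels here are about 2.3 mm wide, so active patches can grow by that much on every side, and gaps of roughly 4–5 mm can be filled. The resting-scan threshold controls false positives when there is no activation, but does not prevent this spread from real activation.

That distance matters because the banks of the central sulcus lie within a few millimetres of each other. Thick slices and draining veins mix their signals further. One broad region, several separate patches, or activity mainly on one bank could all give this cluster, and agreement across six people would repeat the same blur.

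I can conclude that tapping reliably engages contralateral sensorimotor cortex. Both banks are physiologically plausible, but I cannot infer continuity, separate involvement of each, or a true extent of 200 voxels (about 4 mL). For layout, I'll examine unsmoothed voxelwise fits on each person's anatomy, ideally at finer resolution.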